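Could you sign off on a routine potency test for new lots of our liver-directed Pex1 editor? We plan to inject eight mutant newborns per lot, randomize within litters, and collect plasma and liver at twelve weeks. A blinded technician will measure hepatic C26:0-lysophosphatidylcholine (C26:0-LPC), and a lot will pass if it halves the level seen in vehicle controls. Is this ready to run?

Your pass mark assumes that one metabolite tracks the amount of repair. A metabolite with several routes of production and disposal may hold steady when a pathway is restored, even as chemically related ones fall.

C26:0-LPC behaves that way in these mice, for reasons still unknown. It stays near untreated levels for months in livers whose total C26:0 and histology recover, and even about ten times more vector doesn't shift it. Good lots would fail along with inactive ones.

Change the readout before starting. Measure the fraction of liver alleles corrected, together with pools that respond to hepatic repair: total liver C26:0 after hydrolysis, and diet-derived phytanic acid. Add age-matched wild types, and run a dilution series of a trusted lot to find a dose at which those responses aren't saturated. Set your limits from that series, leaving C26:0-LPC out of the pass decision.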